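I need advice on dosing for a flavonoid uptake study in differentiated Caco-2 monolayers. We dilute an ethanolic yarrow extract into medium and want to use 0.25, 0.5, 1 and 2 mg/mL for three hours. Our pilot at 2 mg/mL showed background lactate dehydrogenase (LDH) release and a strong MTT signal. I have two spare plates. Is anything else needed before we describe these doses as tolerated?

A clean top-dose reading can arise when hydrophobic constituents fall out of solution as ethanol stock meets medium. At a quarter or an eighth of that dose, they may stay dissolved and damage membranes, giving a bell-shaped LDH curve. That mechanism is unproven and yarrow may differ, so use your plates to find out.

1. Run seven twofold doses together, from 2 down to about 0.031 mg/mL, at constant ethanol, with vehicle and full-lysis controls.
2. At three hours, plot 100 × (treated − vehicle) / (lysis − vehicle) against dose. Reading upward, accept only doses below the first to exceed 10%, and distrust any later recovery. Go lower if none qualifies.
3. Run MTT on the washed monolayers, but let leakage decide, since metabolism may decline later.
4. Briefly spin cell-free mixtures at low speed and calculate 100 × (before − after) / before at 370 nm. Rising losses indicate precipitation, which clarifying the medium will not remedy.
5. Test whether extract suppresses LDH in lysate, then confirm tolerance in the uptake wells themselves.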